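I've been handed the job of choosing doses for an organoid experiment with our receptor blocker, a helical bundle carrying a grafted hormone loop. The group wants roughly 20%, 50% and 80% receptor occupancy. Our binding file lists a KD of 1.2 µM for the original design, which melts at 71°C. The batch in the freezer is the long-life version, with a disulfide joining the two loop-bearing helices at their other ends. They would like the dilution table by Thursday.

Most people would put 1.2 µM into occupancy = C / (C + KD), with C the free concentration. But that KD belongs to the parent. Tying stiff helices at their far ends may realign the loop, even in a heat-stable bundle, and can tighten binding more than tenfold. All three doses could then approach saturation. Such gains aren't established as typical, so I'll measure both proteins together, confirming monomers, scouting 5 nM to 50 µM, and refining with twofold series and long dissociations. The table will use the crosslinked version's own KD.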